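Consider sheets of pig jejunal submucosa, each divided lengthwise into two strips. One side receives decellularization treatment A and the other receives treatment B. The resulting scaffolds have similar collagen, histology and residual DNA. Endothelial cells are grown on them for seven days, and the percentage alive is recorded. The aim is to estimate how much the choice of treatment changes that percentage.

Write viability as animal baseline + treatment effect + region effect + noise. Smooth and wrinkled regions lie alongside each other, so opposite strips can give:

Expected gap = (A − B) ± (smooth − wrinkled).

The second term can reach tens of points despite matching composition, reversing the sign. Averaging identically allocated animals preserves it. It cancels when both pieces share a region. Therefore, randomize both treatments within each visible region, subtract within each animal, and average separately by region. Its size is not well established, so estimate it by comparing identically treated regions.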